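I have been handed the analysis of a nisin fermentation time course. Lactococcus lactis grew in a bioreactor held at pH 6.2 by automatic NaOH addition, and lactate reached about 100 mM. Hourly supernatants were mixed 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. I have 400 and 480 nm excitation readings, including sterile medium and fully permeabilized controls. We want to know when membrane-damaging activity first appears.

That much lactate would worry me at pH 4–4.5, where supernatant can wipe out the sensor's two peaks despite the buffer. I would then neutralize it and verify the trough at 440 nm before believing any ratio. But this reactor stayed at 6.2, so the samples already match the assay, and the existing readings will serve.

I will calculate R = F400/F480, then percent intact = 100 × (R − Rpermeabilized)/(Rmedium − Rpermeabilized). I will plot that against fermentation time and report the earliest sample at or below 50%.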